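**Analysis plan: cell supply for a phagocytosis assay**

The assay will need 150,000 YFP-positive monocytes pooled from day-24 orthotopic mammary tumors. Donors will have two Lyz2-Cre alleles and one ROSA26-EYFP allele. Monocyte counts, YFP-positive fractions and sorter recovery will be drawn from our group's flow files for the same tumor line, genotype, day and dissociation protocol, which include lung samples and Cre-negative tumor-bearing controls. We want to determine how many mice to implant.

A sort yield arises from three quantities: how many cells of the desired type a tumor releases, what fraction of them fluoresce, and what fraction of those the instrument delivers to the tube.

The second quantity misleads when it is taken from another organ or another group. In at least one mammary model, these alleles label close to all alveolar macrophages but only about half of the monocytes and macrophages in the tumor. Neutrophils are also less well labeled in tumor than in lung, at around a fifth in animals that additionally carry stabilized β-catenin. The picture changes between laboratories, which is why labeling needs a local measurement in cells identified by surface markers.

Our files supply that measurement for the very population, genotype, endpoint and preparation we will use. The ordinary yield calculation therefore applies, and no further pilot is needed.

1. From each tumor's file, obtain the total number of live CD45+CD11b+Ly6G-negative, Ly6C-high cells, and call it N.

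2. Read the YFP-positive fraction, f, within that gate, using the threshold from Cre-negative tumor monocytes.

3. Obtain the recovery, r, by dividing cells collected by target cells loaded.

4. Calculate N × f × r for each tumor, and average these values to give the expected yield, Y.

5. Divide 150,000 by Y to find the number of tumors required.

6. Divide by our usual engraftment rate, add our standard margin for variation in tumor size, and round up to whole mice.

7. On day 24, dissociate the tumors by the established protocol and collect YFP-positive cells from the monocyte gate, running the routine controls alongside.

8. Pool the collected cells and count the viable ones before plating.

We will implant the number of mice given by step 6 and sort on YFP as intended.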